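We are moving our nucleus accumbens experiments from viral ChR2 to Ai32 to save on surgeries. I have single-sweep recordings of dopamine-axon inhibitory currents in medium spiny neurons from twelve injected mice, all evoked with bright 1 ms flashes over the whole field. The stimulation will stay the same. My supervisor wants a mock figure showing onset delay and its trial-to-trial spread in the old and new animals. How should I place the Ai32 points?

For the spread panel, place the Ai32 points in the same low range as your viral points. Move them upward only in the delay panel. It is tempting to raise both, but weakly expressing axons can fire late and still fire punctually under bright light, and a delay shared by every sweep adds no variance.

Get your viral ranges from each cell's mean and standard deviation of single-sweep onsets. Use a few Ai32 pilot cells to size the shift and check the overlap, because the supporting evidence is modest and may not extend to dim flashes.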